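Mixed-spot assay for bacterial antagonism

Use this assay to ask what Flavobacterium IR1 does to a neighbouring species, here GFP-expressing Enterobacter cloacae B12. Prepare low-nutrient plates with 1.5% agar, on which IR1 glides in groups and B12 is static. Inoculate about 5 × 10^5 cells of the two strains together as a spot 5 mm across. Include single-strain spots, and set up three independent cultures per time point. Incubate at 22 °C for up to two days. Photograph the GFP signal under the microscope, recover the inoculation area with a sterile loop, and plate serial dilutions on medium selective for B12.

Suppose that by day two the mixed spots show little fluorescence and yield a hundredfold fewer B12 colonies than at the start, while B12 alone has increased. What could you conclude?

The colony count carries most of the weight here, since fluorescence can also fade through low oxygen or reduced expression. B12 has fallen below its starting number, whereas competition for food would mainly stop it increasing. Enterobacter readily survives two days of starvation.

Because IR1 glides, I did consider whether it could carry B12 out of the sampled area. To explain your result, though, it would have to export 99% of the original cells, plus any offspring, from a 5 mm spot. Gliding groups may rearrange static cells and drag some outward, but such complete clearance is unlikely, and it should leave fluorescent streaks or a rim. Poorer loop recovery or clumping in mixed spots might plausibly cost a few fold, which is also well short of a hundredfold.

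You could conclude that IR1 antagonises B12 under these conditions, most likely by killing it, with a loss of about 99% of culturable cells relative to the inoculum. The assay doesn't tell you whether killing needs contact or gliding, or whether IR1 feeds on the dead cells. To call it predation, you would also need to show that IR1 grows with B12 as its only substantial nutrient source.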